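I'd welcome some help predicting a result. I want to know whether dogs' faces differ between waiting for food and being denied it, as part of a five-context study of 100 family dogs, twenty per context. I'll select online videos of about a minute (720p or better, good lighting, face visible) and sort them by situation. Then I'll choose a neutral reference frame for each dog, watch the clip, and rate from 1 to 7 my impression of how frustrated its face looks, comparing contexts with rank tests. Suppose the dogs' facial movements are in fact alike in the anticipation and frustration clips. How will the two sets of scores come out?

Picture the minute from the dog's side. It sees food, orients, stares, perhaps licks its lips and shifts its ears. In one clip the food is on its way, and in another someone withholds it. The dog may not know which at first, and a long wait can itself become frustrating. That overlap could blur a real difference, but on your supposition the faces move alike anyway, so any systematic gap must come from somewhere else.

What does differ is everything around the face. You see the hand pull away or the bowl being prepared, and you may hear whining or teasing. You also sorted the clips yourself and know which ones ought to show frustration. The same lip lick can easily look eager in one setting and thwarted in another, and a single 1 to 7 impression has no defined movement to anchor it. Choosing the neutral frame yourself adds another judgement made with that knowledge, and good image quality does nothing to remove it.

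How much would that matter? If scores vary by roughly one to one and a half points within a context, a shift of about one point could reach significance with twenty dogs per group. That is quite plausible when you are rating ambiguous faces for the very emotion that defines the category. A rank test would treat this consistent shift just like a real one.

The denial clips will most likely score as more frustrated than the anticipation clips, quite possibly significantly, even though the facial movements are alike. To find out whether the faces differ, have someone unaware of the categories and hypothesis select the reference frames and code defined DogFACS movements from muted, shuffled clips cropped to the face. Use comparable time windows and express counts or durations per face-visible time. Measured that way, the two groups should come out similar.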